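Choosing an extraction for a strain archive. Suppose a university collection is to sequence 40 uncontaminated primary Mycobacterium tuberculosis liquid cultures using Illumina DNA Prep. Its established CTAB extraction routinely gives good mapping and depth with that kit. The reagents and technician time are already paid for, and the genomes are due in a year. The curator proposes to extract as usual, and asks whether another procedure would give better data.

Extraction deserves a rethink when CTAB's overnight steps delay results or strain a budget. GenoLyse lysis of DNase-treated cells, followed by ethanol precipitation and bead clean-up, then offers a faster route, once mapping and depth have been checked on the laboratory's own cultures. On the limited evidence available, however, it maps about as well as CTAB, so its main benefit is time. This collection has a year, covered costs and a procedure that already sequences well. Changing would add validation work with no expected gain in data. The curator should proceed with CTAB.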